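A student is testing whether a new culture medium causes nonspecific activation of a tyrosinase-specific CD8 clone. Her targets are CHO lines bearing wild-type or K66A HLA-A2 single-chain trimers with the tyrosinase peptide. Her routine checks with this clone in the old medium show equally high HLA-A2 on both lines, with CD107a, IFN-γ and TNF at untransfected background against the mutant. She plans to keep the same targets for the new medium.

**1. What would be mistaken about rejecting her negative control on sight?**

It would discard a working reagent and cost weeks of cloning. K66A is risky when it is borrowed from work on other peptides and TCRs, because it may leave residual recognition and can lower surface expression despite the tether. For an untested TCR, V152E is the better first construct, although its support is narrow and it also needs validation.

**2. Which fact settles the matter here?**

Her routine checks use this very clone and peptide. All three readouts sit at background while ligand density is high and matched to wild type. She is therefore assuming nothing from another receptor, and poor expression cannot explain the silence.

**3. How should she proceed?**

She should keep K66A and run the experiment as planned. In each medium, she cocultures the clone with wild-type, mutant and untransfected targets for about three hours and measures the same three markers. A rise against both mutant and untransfected targets in the new medium would indicate nonspecific activation.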